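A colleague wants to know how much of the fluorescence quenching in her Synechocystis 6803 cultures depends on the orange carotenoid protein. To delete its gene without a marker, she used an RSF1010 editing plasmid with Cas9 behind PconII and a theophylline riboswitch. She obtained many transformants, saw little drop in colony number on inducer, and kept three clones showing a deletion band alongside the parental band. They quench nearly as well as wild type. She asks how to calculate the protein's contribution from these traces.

These traces cannot give that contribution, because the clones still carry the gene. Synechocystis has around twenty chromosome copies, and the remaining intact ones may supply plenty of protein. Easy transformation followed by little killing fits insufficient induced Cas9. A weak promoter protects transformants but can fail at editing, and swapping in riboswitch C would offer low output without a tight off state.

She should remake the strain as follows.

1. Place untagged Cas9 downstream of Ptrc, its 5′ UTR, the constant region and riboswitch B. This is the most important change, since it combines adequate induced expression with low leak. Copy the leader as well as the promoter. LacI and IPTG are unnecessary.
2. Include the guide, donor arms of roughly 350 bp, and PnrsB controlling LVA-tagged MazF for later curing.
3. Recover transformants without inducer, in parallel with a control lacking Cas9 expression.
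4. Adjust three fresh colonies separately to an OD730 of 0.2. Plate fivefold dilutions on 0 and 0.25 mM theophylline.
5. At 10–14 days, genotype green, unbleached colonies. Accept only those missing the parental allele, and return mixed ones to inducer.
6. Cure on nickel without antibiotic, because the vector otherwise persists. Verify each clone, as only about half may lose it.

The evidence for this architecture is narrow, so she should confirm good uninduced recovery, extensive induced killing and edited survivors herself. Designs are best compared by multiplying the surviving fraction by the edited fraction of survivors. Poor recovery points to leak, and poor killing points to weak cutting or escape mutations. A new guide is the first remedy. With a fixed guide, she can try LVA-tagged Cas9 if it is too strong, or E* with Ptrc carrying the BBa_J23104 −10 box if it is too weak.

She can then measure quenching in segregated, cured clones and wild type under matched conditions. The difference estimates the protein's contribution.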